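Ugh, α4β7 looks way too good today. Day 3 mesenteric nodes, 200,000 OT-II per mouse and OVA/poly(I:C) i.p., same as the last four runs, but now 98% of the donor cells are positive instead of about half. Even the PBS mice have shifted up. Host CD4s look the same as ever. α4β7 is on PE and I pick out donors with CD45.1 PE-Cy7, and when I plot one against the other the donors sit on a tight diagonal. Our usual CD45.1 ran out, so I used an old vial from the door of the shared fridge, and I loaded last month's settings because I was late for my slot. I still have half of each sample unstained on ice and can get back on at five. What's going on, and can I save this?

That old PE-Cy7 has almost certainly degraded, and yes, you can save this. A broken tandem emits in the PE channel, so every CD45.1 cell looks α4β7 positive. That explains the diagonal, the PBS shift and the normal host cells. Last month's compensation may be adding to it, since spillover differs between vials.

1. Find a good CD45.1, ideally on APC, FITC or another free channel away from PE. Failing that, borrow a well-stored PE-Cy7.
2. Stain the remaining cells cold and dark, including a viability dye. First pool a little from the immunized samples for a control with everything except α4β7.
3. Make fresh single stains with the exact vials you use, plus one with the suspect vial. Use beads, since donors are rare.
4. At five, run the suspect single stain uncompensated. Much more PE signal than a good PE-Cy7 gives confirms breakdown, while similar signals point to the settings.
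5. Recalculate compensation and check that donors in the control lacking α4β7 are PE negative before running everything.

If the old vial is your only CD45.1, move α4β7 to APC if you can and leave PE empty. Recompensating the first files with the old vial's single stain is the last resort, and I'd treat those percentages as approximate.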